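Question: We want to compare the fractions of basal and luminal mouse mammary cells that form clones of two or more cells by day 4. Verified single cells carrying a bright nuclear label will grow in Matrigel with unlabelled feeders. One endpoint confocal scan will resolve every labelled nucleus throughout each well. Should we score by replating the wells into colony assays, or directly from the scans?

Best answer: People often worry that imaging damages growing cells, but your only scan comes after the growth you are measuring. The more interesting issue is judging wells by what can be seen, which can selectively exclude the smallest true positives. With ordinary organoid counts, this hides about half the productive luminal wells, and replating is needed to distinguish progenitor frequency from output.

That bias requires some qualifying clones to lie below the detection limit. You resolve every labelled nucleus, so a two-cell clone registers as surely as a large one. There is no hidden class for replating to recover.

Use the scans. Call a well positive if it contains at least two labelled cells, divide by the number of wells seeded with a verified single cell, and compare those fractions across mice.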